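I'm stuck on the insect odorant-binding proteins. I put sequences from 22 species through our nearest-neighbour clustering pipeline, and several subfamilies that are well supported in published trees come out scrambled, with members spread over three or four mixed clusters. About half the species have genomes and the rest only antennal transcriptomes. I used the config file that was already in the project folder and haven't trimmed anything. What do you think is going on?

My best bet is the untrimmed sequences. These proteins are short and divergent, so signal peptides can create misleading neighbours, and partial transcripts make that worse. Remove signal peptides with SignalP, collapse isoforms, and set aside fragments under about 100 residues, allowing for Minus-C and Plus-C cysteine patterns when judging completeness.

The inherited config is the next suspect. Check its E-value cutoff and neighbour count, trying 1e-5 and 10 to 20 neighbours.

To distinguish these, run just the genome species, trimmed and untrimmed. Improvement with trimming implicates signal peptides, while clean clusters both ways implicate the transcriptomes. If both stay scrambled, vary the config.

Should that fail, pairwise similarity probably can't resolve these subfamilies. Align with MAFFT and build an IQ-TREE phylogeny that includes published reference sequences.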